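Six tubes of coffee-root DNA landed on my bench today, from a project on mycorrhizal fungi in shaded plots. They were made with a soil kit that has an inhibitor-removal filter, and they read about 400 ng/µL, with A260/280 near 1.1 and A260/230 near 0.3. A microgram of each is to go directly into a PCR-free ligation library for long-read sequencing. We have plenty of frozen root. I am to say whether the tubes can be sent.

Hold these back, and clean them up or extract again to meet the sequencing facility's specification. I would tolerate such ratios in kit extracts destined for endpoint PCR of a short, multicopy target, because a trace of template suffices and dilution thins out the contaminants. But this library takes a microgram directly, so I get neither advantage, and the absorbance reading probably overstates how much DNA I have. The usual purity criteria apply. I will purify, measure the DNA by fluorescence, and check ratios and fragment length before sending anything.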